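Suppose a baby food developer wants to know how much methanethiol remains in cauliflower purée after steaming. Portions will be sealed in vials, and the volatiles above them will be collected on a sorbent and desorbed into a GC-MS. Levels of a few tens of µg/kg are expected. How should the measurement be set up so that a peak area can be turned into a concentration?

A molecule gives a signal only if it enters the headspace, is captured, survives and is released. Assume that each step passes a constant fraction. The response relative to an internal standard is then R = SC, where C is concentration and the slope S contains the product of those fractions.

If any fraction approaches zero, even abundant analyte gives no peak, so sampler choice comes first. In spiked mango purée, steel-cored HiSorb probes can miss methanethiol at hundreds of µg/kg, whereas a thin-film SPME device plus one glass-jacketed PDMS stir bar reaches about 5 µg/kg. Laboratories get differing results, and cauliflower is another matrix, so check both.

Suspend each sampler over 3 g of purée with internal standard in its own sealed 20 mL vial for 150 minutes at 40 °C. Run triplicates unspiked and with methanethiol alone at 10 and 100 µg/kg. An addition ΔC should raise R by SΔC, which tests recovery directly.

Default to the pair and, once it recovers the spikes, fit S from matrix additions of 5 to 100 µg/kg and report C = R/S.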